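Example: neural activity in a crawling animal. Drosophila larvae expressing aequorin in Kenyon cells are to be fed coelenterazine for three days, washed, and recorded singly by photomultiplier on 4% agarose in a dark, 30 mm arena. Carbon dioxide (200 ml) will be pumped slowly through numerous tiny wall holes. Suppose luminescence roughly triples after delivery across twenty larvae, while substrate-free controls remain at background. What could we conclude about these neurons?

Your photomultiplier counts any light in the arena, and the substrate-free controls show that the rise requires coelenterazine, excluding a light leak or electrical interference from the pump. If Kenyon cell calcium had not changed, you would expect roughly steady light. Free coelenterazine glows only weakly, acidification does not trigger aequorin as calcium does, and changes in posture are unlikely to triple the collected light consistently across twenty translucent animals.

Pumping could stimulate the larva mechanically, whatever the gas. However, slow delivery spread over many holes should give little disturbance at the agarose surface, compared with the touch and stretch that a crawling larva already experiences. That small addition would have to triple the output of a population dominated by olfactory input, which is unlikely. A matched air delivery would check it directly.

The dose matters more for interpretation. An arena of this width holds roughly 5 to 20 ml, depending on its height, so 200 ml replaces its atmosphere many times. If undiluted, the gas will stimulate carbon dioxide receptors but also acidify tissue, displace oxygen and eventually anaesthetise the animal. Those are additional routes to a real calcium change.

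You can reasonably conclude that Kenyon cell calcium rises in response to carbon dioxide exposure in the intact larva. The result does not establish that the response travels through the olfactory pathway, and because aequorin is nonlinear, threefold light does not mean threefold calcium or firing.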